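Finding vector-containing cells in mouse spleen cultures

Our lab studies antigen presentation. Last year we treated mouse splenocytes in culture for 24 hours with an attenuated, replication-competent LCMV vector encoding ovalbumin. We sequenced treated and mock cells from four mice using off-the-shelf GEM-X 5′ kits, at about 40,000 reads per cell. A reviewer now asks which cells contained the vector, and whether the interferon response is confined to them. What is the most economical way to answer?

Realign the reads you already have. People often assume this needs virus-specific primers, since LCMV RNAs lack poly(A) tails and the kit primes with oligo-dT. In practice the standard primer captures them readily, and what is missing is the vector's entry in your reference.

1. Add the coding sequences of the vector's NP, GP, L, Z and ovalbumin to the mouse FASTA. Give each a gene annotation with an exon line in the GTF, rebuild the reference, and align treated and mock samples alike. This is the essential step. Your depth already exceeds the recommended 30,000 reads per cell.

2. Treat the first mouse as a pilot. Experience with this approach rests on cultured human blood cells, where roughly a third of monocytes and very few lymphocytes score positive after a day. Mouse spleen may differ.

3. Mark a cell positive when any vector gene is detected. Confirm that mocks are negative, and see whether signal concentrates in monocytes and dendritic cells. Mocks say nothing about free viral RNA in treated suspensions, so examine treated lymphocytes and empty droplets too, and demand more counts if their background is appreciable.

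4. Divide positives by total cells for each mouse and cell type. Spleen is mostly lymphocytes, so a low overall percentage should not alarm you. Rare dendritic subsets may need enrichment in a later run.

5. Report depth-normalized NP among positives separately, because the most frequently positive type need not carry the most RNA.

6. Within each type, compare interferon-stimulated genes across positive cells, treated negative cells and mock cells. A response in treated negatives suggests a bystander effect.

Tell the reviewer that absolute sensitivity is unknown, so some negatives may be missed infections, and that positives are not necessarily productively infected. Spend money on custom primers only if counts remain poor when something independent, such as NP staining, shows infection.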